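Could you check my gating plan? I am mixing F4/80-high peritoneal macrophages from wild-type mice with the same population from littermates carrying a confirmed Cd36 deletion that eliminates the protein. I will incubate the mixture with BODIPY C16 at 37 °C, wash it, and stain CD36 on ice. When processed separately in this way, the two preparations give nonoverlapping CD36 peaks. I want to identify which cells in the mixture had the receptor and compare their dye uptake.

Most people would simply gate on CD36 staining, and that is right here. Cold staining misleads when brightness is used to predict uptake across subsets, because dim MHCII-high macrophages can gain surface CD36 on warming. Your negative cells make no CD36, so they have none to bring to the surface, and your wild-type cells are clearly resolved. Set the boundary using the unmixed preparations, select live F4/80-high singlets, and correct for BODIPY spillover. Then subtract each gate's no-dye background and compare median BODIPY fluorescence within each mixture, repeating with independent donor pairs.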